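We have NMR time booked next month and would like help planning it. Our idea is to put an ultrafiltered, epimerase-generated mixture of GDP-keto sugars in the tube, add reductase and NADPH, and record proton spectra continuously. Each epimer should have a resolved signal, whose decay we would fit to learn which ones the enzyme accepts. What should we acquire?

Record the growing product signals, starting within five minutes, and establish their configurations where possible. Decay alone can mislead, because consuming one epimer can drain its neighbours even after ultrafiltration. That is known for one *Campylobacter jejuni* epimerase, and switching to NMR offers no protection, so check for it here.

Book a reductase-free tube for comparing products, cofactor and free GDP, plus a reaction of starting isomer never exposed to epimerase. If you can, add a smaller epimer set, freshly made with a more selective epimerase. Name as substrates only those epimers you can connect to a product.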